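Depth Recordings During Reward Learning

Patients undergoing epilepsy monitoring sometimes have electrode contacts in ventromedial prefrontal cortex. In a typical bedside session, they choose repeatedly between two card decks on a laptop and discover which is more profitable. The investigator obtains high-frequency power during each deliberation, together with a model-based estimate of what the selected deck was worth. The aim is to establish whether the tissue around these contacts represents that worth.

Collect a confidence judgement on each trial and fit it alongside the selected deck's value in a single regression. Between choice and outcome, ask, "How likely is it that you took the better deck?" Use a scale from 50% to 100% with a random cursor start. For anatomically selected contacts, fit

power = b0 + b1 × z(chosen value) + b2 × z(confidence) + error,

where z denotes standardisation within patient and block. This common scale makes the slopes comparable. Do not orthogonalise one predictor against the other, as that awards their shared variance to whichever comes first. Average slopes within each patient, then test b1, b2 and their paired difference across patients.

Regressing power on value alone is insufficient because valuable decks tend to be chosen with conviction. Tissue that followed only conviction would still produce a value slope, however precise the electrode. Report value coding beyond confidence only when b1 holds up in the joint fit.

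Check the predictors' correlation, because strong overlap makes both slopes uncertain. The two signals may coexist, and asking for judgements may itself alter the region's activity.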